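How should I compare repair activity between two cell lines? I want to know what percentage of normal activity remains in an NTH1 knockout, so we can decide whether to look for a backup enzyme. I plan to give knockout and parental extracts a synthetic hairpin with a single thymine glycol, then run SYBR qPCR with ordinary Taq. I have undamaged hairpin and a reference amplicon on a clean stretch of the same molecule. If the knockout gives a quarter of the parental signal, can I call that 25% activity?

Most people would put primers on either side of the damage and divide one signal by the other. However, Taq sometimes reads through thymine glycol, so even an inactive extract gives signal. You could end up chasing a backup enzyme that isn't there.

Reduce that background first. Lay one primer across the lesion, pairing it with A, and stop its 3′ end one base later. In hairpin DNA, this makes damaged template amplify up to some 50 times less than intact template. Stopping short of the lesion, or directly on it, separates them less well.

Keep your Taq, since proofreading enzymes erase most of the separation. Use primers at 200 nM and template between 1 attomole and 1 femtomole. Step the annealing temperature down from 64 °C by 0.4 °C per cycle for 10 cycles, then do 30 at 60 °C.

Next, remove the remaining background. With ΔCt as test minus reference threshold cycle, calculate f = 2^−(sample ΔCt − undamaged ΔCt). Call the value for untreated damaged hairpin b. Compute (f − b)/(1 − b) for each extract while repair is still rising linearly, and base your decision on that ratio.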